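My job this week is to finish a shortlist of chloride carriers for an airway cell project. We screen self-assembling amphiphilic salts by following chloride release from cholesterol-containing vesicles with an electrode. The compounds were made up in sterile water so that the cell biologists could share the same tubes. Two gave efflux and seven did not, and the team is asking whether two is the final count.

Those seven are only negative from water, and DMSO delivery can reveal transport that water misses. I'll rescreen from neat DMSO at 5 mM, our starting stock from now on, pipetting straight into the vesicles from 10 mol% upward and subtracting volume-matched blanks.

A rescue isn't guaranteed. Reports conflict, nobody knows why, and largely aqueous stocks can perform just as well. Equal doses from DMSO, water and 95:5 water/ethanol on one vesicle preparation will show what holds here, including for the formulation the biologists need. My shortlist will give stock solvent and concentration throughout.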